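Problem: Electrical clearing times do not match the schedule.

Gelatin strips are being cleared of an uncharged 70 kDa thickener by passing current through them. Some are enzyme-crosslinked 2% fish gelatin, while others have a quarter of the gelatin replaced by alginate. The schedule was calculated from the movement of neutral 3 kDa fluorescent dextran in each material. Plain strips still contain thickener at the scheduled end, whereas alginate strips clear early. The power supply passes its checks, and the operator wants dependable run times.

The calibration dye has less than a twentieth of the thickener's mass, and the timing errors point in opposite directions. Together, these suggest that the two materials respond differently to molecular size.

Dilute gels do not necessarily carry all neutral molecules at one speed. Between 3 and 70 kDa, crosslinked gelatin may lose about half its apparent mobility, while a polyacrylate blend may gain about half. A comparison made with small dye can then be wrong by a factor of three. Sieving in gelatin and exclusion from slow, narrow pores in the blend are possible, unproven explanations. The evidence is narrow and other labs' findings vary, so test whether fish gelatin and alginate behave this way.

1. Cast both materials in channels, allowing at least three of each for every tracer. Use neutral 3, 10 and 70 kDa dextrans.
2. Equilibrate them in the actual clearing solution, because mobility changes with the medium.
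3. Measure resistance R and obtain the field from E = IR/L, with current I and length L. Anionic polymer tends to lower resistance.
4. Follow each front under current and then for the same duration without it. Apparent mobility is μ = (v_on − v_off)/E.
5. Graph μ against size for each material, and calculate the ratio between materials at every size. Opposite slopes would support this diagnosis. If both curves are flat, look for another cause, such as binding of the thickener.
6. Rebuild the schedule from the 70 kDa values, starting from strip length divided by μE. Assay a cleared strip to confirm the endpoint.

If the largest dextran leads in the alginate strips, test it for residual charge, but do not discard the result merely because it is surprising. Monitor resistance during lengthy clearing runs, as an increase may mean that alginate is escaping. Record any size-dependent values as tracer transport, since they do not establish the liquid's speed.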